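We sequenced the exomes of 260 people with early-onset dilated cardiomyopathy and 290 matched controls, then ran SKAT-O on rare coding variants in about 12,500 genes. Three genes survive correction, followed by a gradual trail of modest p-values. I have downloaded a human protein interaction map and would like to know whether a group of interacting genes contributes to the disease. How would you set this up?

Use HotNet2, and take most care over which genes receive input scores, called heat. It essentially picks connected genes from your shortlist, so unheated genes are rarely recovered.

Sort all m p-values from smallest to largest and calculate q(i) as the minimum of m × p(j)/j over j ≥ i. Keep network genes with q < 0.5. If fewer than 20 qualify, as is likely, take the 20 best-ranked network genes regardless of significance. Assign these −log p and everything else zero.

Your three hits alone would exclude the causal genes in that trail, and the software may refuse so few. Supplying 50 or 100 can make most reported genes false, while cutting at a bend in the local false discovery rate curve is unstable.

Report the output at all four edge thresholds (δ), noting which genes persist, and examine each member's own variants. List strong unconnected hits separately. Twenty is a practical floor supported only by simulation, so check your result by shuffling case-control labels and repeating everything, including the selection.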